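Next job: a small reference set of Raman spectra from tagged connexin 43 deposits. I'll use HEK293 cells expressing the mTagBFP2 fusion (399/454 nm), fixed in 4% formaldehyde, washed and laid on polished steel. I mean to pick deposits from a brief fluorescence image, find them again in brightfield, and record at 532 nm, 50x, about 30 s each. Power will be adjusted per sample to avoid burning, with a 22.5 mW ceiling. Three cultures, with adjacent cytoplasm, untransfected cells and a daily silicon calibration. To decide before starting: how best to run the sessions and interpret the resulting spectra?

Our signal comes from bond vibrations throughout the focal volume, with any fluorescence underneath. The 532 nm line lies well beyond mTagBFP2's main absorption, so the tag should add little fluorescence, and steel contributes little Raman background.

Could we bleach the tag and record something unrepresentative? That would require substantial bleaching and a resulting change in the spectrum. Brief imaging should bleach only a fraction, weak absorption limits bleaching at 532 nm, and the protein backbone remains either way. A low background is expected even with an intact tag.

What would we see without connexin? We would still get phenylalanine near 1003, CH deformation near 1450 and amide I near 1660 cm⁻¹ from other cellular proteins. Adjacent cytoplasm and untransfected cells show us that background. The tag itself supplies roughly 40% of the fusion's mass, so some excess protein signal, especially beta-sheet character, will be its own. That limits structural assignments but is acceptable for a reference of tagged deposits.

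We can go ahead as planned and expect usable spectra. After silicon calibration, we locate deposits with minimal illumination, start at a few milliwatts, and collect the 30 s as several short frames, rejecting spots with changing bands or growing carbon features near 1350 and 1590 cm⁻¹. We record adjacent cytoplasm at the same logged power, apply identical baseline correction and normalization, and recheck fluorescence at a few spots to confirm targeting. We then label the set as fixed connexin 43–mTagBFP2 deposits, including their associated membrane and cellular material.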